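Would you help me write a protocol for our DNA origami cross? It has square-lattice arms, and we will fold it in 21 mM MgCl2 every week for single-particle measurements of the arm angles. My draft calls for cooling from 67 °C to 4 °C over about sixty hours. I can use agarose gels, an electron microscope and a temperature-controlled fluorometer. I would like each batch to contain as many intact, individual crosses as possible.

Replace the sixty-hour descent with a few hours spent where the cross actually folds. Such structures form mostly within a narrow window. A multi-day ramp gives nearly the same amount of monomer but many more multimers and aggregates, so you would probably be waiting longer for a dirtier sample. The evidence is qualitative and comes from a few designs made with one tool, which is why step 6 includes a comparison.

1. Make 250 µL of folding mixture with 10 nM scaffold, 100 nM staples and your 21 mM MgCl2. Load it into the fluorometer and set both excitation and detection to 350 nm.
2. Denature at 67 °C, then descend in 1 °C steps, recording for 30 minutes at each. Hurrying can shift the apparent window downward.
3. Take the steps with large intensity increases as your window. If you cannot make the measurement, start with 65–58 °C for arms like these, remembering that a guessed range can miss.
4. Hold a fresh mixture at 67 °C for 15 minutes. Pass through the window at 30 minutes per degree, or up to an hour at temperatures where the signal kept climbing.
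5. Cool quickly to 4 °C. It is unresolved whether the extra aggregates arise during prolonged warmth or slow cooling below 40 °C, but this schedule skips both.
6. The first time, put part of the same mixture through your draft ramp, timed to finish together. Compare equal loads on agarose, looking at the monomer band, slower bands and wells. Scattering alone cannot distinguish these products.
7. Confirm by electron microscopy that the leading band contains intact crosses.

If folding is incomplete, broaden the window or extend the holds. If both samples aggregate, revisit the magnesium concentration, and if both are clean, choose the more convenient schedule. If the short run is cleaner with a comparable monomer band, make it your weekly protocol.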